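Dear Tomas,

A plant biologist would naturally assume that more bacteria deliver more of a gene-silencing construct. Yet bottle gourd seeds soaked in a dense suspension give far fewer silenced seedlings than seeds in a dilute one, possibly because they are stressed. A treatment can fail by being too strong, and look just as if it were too weak.

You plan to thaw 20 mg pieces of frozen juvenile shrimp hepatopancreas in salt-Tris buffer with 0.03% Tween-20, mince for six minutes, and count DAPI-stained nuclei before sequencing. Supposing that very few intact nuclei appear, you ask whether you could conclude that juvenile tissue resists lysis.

You would have tried only one strength, and a poor yield can lie on either side of an optimum. Your lysis is the bacterial dose, and your nuclei are the silenced seedlings. If you blamed resistant tissue, you would lyse harder and lose still more.

So no, you couldn't. This tissue, once frozen, gives up its nuclei on thawing in buffer, and Tween can ruin them, probably because they are already exposed. The seeds still need some bacteria, but you should omit detergent altogether. Mince on ice for one minute, pipette for another, and filter through 40 µm and then 20 µm strainers. Increase disruption only if you can see nuclei still trapped in cells or fragments.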